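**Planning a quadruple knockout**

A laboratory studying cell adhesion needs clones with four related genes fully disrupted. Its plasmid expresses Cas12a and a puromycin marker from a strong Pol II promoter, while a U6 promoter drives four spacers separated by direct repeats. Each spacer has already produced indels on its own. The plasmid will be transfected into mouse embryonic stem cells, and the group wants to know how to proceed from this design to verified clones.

Keep the compact array and carry out an ordinary transfection and clone screen. Guide layout becomes a serious concern in stable rice transformation, where a compact array can give few fully biallelic plants even from its own strong promoter. There, the remedy is a separate Pol II cassette with hammerhead and HDV ribozymes surrounding every crRNA. These cells are mammalian, and compact arrays processed by Cas12a work in mammalian cells, so the plant result gives no reason to rebuild.

1. Assemble the array with direct repeats that match the Cas12a enzyme being used. Check that the spacers contain no runs of four or more thymidines, which can end U6 transcription, and sequence the finished insert.
2. Transfect the cells, including a non-targeting control. Select briefly with puromycin, using untransfected cells to confirm that selection works.
3. After recovery, extract DNA from part of the pool and sequence an amplicon across each target. Reports on array performance are mixed across laboratories, so use this step to confirm editing in your own cells. If one site lags badly, try another spacer for it.
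4. Isolate single cells and expand a few dozen clones.
5. Sequence all four sites in each clone, classifying each as wild type, monoallelic, biallelic or mixed. Reclone any promising mixed cultures.
6. Calculate the fraction f of clones with disruptive mutations in both alleles of all four genes. If further clones are needed, screen at least ln(0.05)/ln(1-f) for a 95% chance of finding one. For example, an f of 0.1 would require 29 clones. If none qualifies, transfect the most completely edited clone again.
7. Confirm loss of the proteins where antibodies are available, and freeze several independent knockout clones before beginning the adhesion assays.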